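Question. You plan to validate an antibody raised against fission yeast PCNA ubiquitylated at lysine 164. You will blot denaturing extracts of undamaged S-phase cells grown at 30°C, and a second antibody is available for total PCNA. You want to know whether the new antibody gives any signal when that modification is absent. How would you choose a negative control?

Model answer. The customary choice, pcn1-K164R, prevents a modification by altering the protein that carries it. Such changes can damage other functions, which misleads whenever a cellular defect is blamed on the missing modification. Indeed, K164R can slow bulk replication and lower DNA-bound Polε where deleting the ubiquitin ligase Rad18 does not, probably because PCNA itself is impaired. Laboratories differ on this, so a replication study should check both strains.

This question, however, uses the cells only as a source of protein. Arginine cannot accept ubiquitin, so the extract lacks the antibody's target however well the cells replicate.

I would therefore use K164R. I would run its extract beside wild type, load equal total PCNA, and look for a band of the expected size in wild type alone.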